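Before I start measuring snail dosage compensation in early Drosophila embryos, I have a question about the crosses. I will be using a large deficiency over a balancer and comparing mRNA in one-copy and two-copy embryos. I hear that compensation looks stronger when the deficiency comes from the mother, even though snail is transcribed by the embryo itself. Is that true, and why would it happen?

Yes. Expect the one-copy to two-copy ratio to be about a quarter of the two-copy level higher with deficiency mothers. That covers half the range from no compensation to full compensation.

The likeliest reason is that the mother's genotype raises expression in her offspring, since even a zygotic gene works in an egg that she built. She may have too low a dose of nearby oogenesis genes, although her balancer or genetic background could be the source instead.

Make both crosses, mating deficiency males to the same kind of female that produces your two-copy controls. Match stages and stain everything together. Include genotyped two-copy siblings, which show whether expression moves even without copy loss. Calculate R for each cross as mean one-copy signal over mean control signal, and recovery as 2R − 1. Mothers carrying the balancer alone can help trace any shift.

If the directions agree closely enough for your purpose, use either. Otherwise, present both, start from the paternal value, and check it with a precise deletion before a conclusion hangs on its size.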